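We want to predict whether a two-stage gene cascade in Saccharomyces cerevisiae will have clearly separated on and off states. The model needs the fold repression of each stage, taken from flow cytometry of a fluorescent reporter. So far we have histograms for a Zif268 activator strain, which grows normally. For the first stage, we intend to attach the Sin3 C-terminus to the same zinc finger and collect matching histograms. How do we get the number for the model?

Each histogram requires cells that grow while carrying the repressor. A site of L bases occurs by chance about 2G/4^L times in a genome of G bases. Yeast's 12 million bases therefore offer roughly 90 matches for nine-base Zif268, but essentially none for TetR's 19-base operator. Stray activation may be harmless, whereas silencing one essential gene can prevent usable colonies, even at moderate expression. This mechanism is inferred, so check growth against empty vector. Build on TetR, preferably with the stronger Tup1, and add tet operators to the reporter promoter. Divide background-subtracted fluorescence without repressor by that with it.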